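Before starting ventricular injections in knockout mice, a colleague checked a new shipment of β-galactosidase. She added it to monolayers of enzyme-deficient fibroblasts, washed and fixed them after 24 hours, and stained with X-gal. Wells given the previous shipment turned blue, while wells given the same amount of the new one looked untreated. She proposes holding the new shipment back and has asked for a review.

Blue cells appear once enough active enzyme has reached them and built up inside. After a single ventricular injection, that takes about two days for hippocampal neurons, so a blank at 24 hours would call for later collection. These cells, however, were monolayers bathed directly in enzyme. They have no surrounding tissue to delay delivery and normally stain within hours, and the previous shipment confirms that the exposure was long enough. Her reading stands. Hold the new shipment back and check its activity and uptake.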